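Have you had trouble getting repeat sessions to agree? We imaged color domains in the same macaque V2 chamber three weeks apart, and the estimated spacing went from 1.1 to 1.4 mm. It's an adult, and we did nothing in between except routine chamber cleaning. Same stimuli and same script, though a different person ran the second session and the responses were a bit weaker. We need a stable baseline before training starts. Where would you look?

I'd look first at how the weaker signal affects your spacing estimate. Adult V2 color domains should stay put over three weeks, so a 27% change is very likely measurement. These are the causes I'd consider, likeliest first.

- Weak domains may have dropped below threshold, or slow vascular noise may have pulled the spectral peak toward longer periods. Subsample session one's trials until its split-half reliability matches session two's. If spacing climbs toward 1.4 mm, you need more trials or stronger responses.
- The image scale may have changed with the lenses, zoom or binning. Measure the pixel distance between the same two vessel branch points in both sessions. A ratio near 1.27 settles it, and you only need to rescale.
- The second operator may have focused differently or drawn a different mask. Defocus merges neighboring domains, and including another thin stripe can shift the average. Reanalyze with one shared mask and identical filters in millimeters.
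- Tissue may have regrown over the cortex, blurring and weakening the signal. Look for hazy fine vessels, and have any membrane dealt with under your usual protocol.

Do the vessel measurement first, since it takes five minutes. Then register the sessions on the vessels and overlay the unthresholded maps. Matching centers with a few missing or merged domains point to signal quality. If orientation maps also weakened, compare focus, illumination and anesthesia or fixation records. If only color suffered, check the monitor calibration.

For the next session, photograph a ruler, match the reference vessel image, and focus a fixed depth below the surface, around 500 µm for intrinsic signals. Collect trials to a preset reliability, such as a split-half correlation of 0.7.

Before training, get two or three sessions that agree within about 10%, ideally with one operator. If spacing still wanders, the chamber may hold too few domains, and the positions and selectivity of individually tracked domains will make a better baseline.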